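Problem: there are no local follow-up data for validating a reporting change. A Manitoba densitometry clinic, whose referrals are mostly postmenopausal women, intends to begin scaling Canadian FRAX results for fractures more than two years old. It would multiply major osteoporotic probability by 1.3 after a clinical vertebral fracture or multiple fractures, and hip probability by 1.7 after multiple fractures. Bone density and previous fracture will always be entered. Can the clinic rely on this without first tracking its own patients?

Answer: Yes, this is the population for which the adjustment works. Without it, major osteoporotic fractures exceed prediction by about 30% after either history, and hip fractures by about 70% after multiple fractures, leaving some patients wrongly below a treatment threshold. With it, expect average predictions within about 10% of observed risk, although the hip factor is less precise and the figures are less certain for men.

Action: Count only clinically diagnosed, low-trauma fractures, and disregard the skull, cervical spine, hands, ankles and feet. Confirm that nothing has broken in the last two years. Use the same factors for three or four fractures as for two. Give hip fracture itself no multiplier, remembering that guidelines often class it as high risk anyway.

Exception: Patients with both a vertebral fracture and multiple fractures need a calibration check. Start with a single application of 1.3, and, when linked records can be obtained, divide their ten-year incidence, with death as a competing risk, by their mean adjusted prediction.

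Introduce the change now, and flag that subgroup for review.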